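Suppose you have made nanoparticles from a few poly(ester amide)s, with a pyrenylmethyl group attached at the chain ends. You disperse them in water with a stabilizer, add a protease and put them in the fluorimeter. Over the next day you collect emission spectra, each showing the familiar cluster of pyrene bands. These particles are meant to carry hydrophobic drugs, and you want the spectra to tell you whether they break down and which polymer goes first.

Most of you will predict that the third band shrinks relative to the first as pyrene escapes an oily core. But carrying a greasy drug does not guarantee nonpolar surroundings for the label. In these intact particles the ratio is already water-like, about 0.61, and hydrolysis pushes it up by roughly a tenth.

So excite at 339 nm, divide the emission at 387 nm by that at 376 nm, and subtract the intact value. Check the direction with particles kept in 2 mM NaOH for 24 hours at 37 °C. A rise of 0.03 to 0.08 that is missing without enzyme indicates degradation.

Now, why not simply compare everything tomorrow morning? The ratio can crest and slide partway back, perhaps because fragments aggregate, so one value could be early or late. Read every few minutes at first, continue at one temperature until it levels off, and rank by time to the peak. That peak does not mean completion, and the ratio gives no percent degraded. The evidence covers few polymers, so check yours with light scattering and mass spectrometry.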